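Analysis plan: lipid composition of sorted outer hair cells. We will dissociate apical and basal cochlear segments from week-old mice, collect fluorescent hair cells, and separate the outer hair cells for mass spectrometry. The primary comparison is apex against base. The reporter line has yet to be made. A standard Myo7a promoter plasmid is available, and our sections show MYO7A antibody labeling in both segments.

The usual choice, driving the fluorophore from this promoter, would leave the basal sample nearly empty. The fragment tracks only the canonical isoform, which is weak in apical outer hair cells and essentially absent basally, where the antibody apparently detects protein from another start site. We will instead cross a CAG-loxP-stop-loxP reporter to Gfi1-Cre. Because even coverage is not guaranteed, we will first image week-old cochleae at fixed settings, recording the labeled fraction and reporter-to-MYO6 ratio by turn and hair cell type. Sorting will begin only after basal outer hair cell labeling is confirmed.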